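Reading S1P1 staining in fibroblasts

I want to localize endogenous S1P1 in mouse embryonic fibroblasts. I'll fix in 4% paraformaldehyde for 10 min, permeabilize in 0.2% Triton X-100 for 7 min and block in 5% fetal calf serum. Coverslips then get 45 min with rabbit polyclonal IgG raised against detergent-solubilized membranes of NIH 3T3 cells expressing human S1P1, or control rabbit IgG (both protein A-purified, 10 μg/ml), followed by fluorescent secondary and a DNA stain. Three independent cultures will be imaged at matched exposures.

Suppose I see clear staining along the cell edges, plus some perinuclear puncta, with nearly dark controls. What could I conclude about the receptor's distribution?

The reagent needing most thought is the primary antibody. NIH 3T3 cells are themselves mouse embryonic fibroblasts, so the rabbit was immunised with a large collection of mouse fibroblast membrane proteins, of which human S1P1 was a small addition. Protein A collects IgG regardless of specificity, retaining antibodies against all of them. Their targets will be present on the coverslip, many far more abundantly than endogenous S1P1, and would give precisely this pattern of cell edges and perinuclear vesicles. Control IgG lacks those antibodies and stays dark either way, while serum blocking cannot prevent their specific binding.

Paraformaldehyde can mask epitopes and Triton can extract some membrane protein, but these brief treatments are routine and minor by comparison.

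Nothing can therefore be concluded about S1P1 distribution, because the signal most likely comes largely from other fibroblast membrane antigens. Staining S1pr1-knockout fibroblasts would test this, and the pattern would probably persist. Localisation needs a knockout-validated antibody that recognises mouse S1P1, or a tag at the endogenous locus. Adsorbing the present IgG against S1P1-null fibroblasts might salvage it, provided the remaining signal disappears in knockout cells.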